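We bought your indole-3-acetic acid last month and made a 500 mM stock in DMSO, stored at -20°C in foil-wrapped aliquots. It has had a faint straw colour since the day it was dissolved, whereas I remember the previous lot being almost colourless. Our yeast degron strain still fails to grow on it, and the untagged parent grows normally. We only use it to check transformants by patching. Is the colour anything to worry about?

No, a faint straw colour is nothing to worry about, and you can keep using the stock. IAA powder ranges from white to light tan between lots, and at 500 mM (about 88 mg/ml), even traces of coloured oxidation products will tint the solution. Since yours has looked that way from the first day, lot variation is much more likely than decay in storage.

Your strains have also given you the test that matters for patching. The degron strain fails to grow, so there is enough active auxin, and the untagged parent grows normally, so the stock isn't toxic at that dose.

Foil-wrapped aliquots at -20°C should keep for months. IAA is more vulnerable once it's in plates, so add it after the agar has cooled to about 55°C and store them cold and dark. Keep patching those two strains beside your transformants, and spread them thinly, since a heavy patch can look like growth.

If the degron control ever starts growing, pour fresh plates first. You only need a new stock if that doesn't fix it, or if the aliquots darken to amber or brown.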